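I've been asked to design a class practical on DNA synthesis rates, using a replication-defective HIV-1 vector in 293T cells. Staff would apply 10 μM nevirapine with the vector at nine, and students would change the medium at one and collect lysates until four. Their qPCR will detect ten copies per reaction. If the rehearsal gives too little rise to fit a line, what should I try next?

Everyone will suggest a more sensitive assay, but at ten copies there is hardly any sensitivity left to gain. What I notice is that the timetable treats a drug as a pause button. Binding can be reversible while the interruption of a cellular process outlasts it, so the afternoon may fall entirely within the aftermath.

With four hours at this dose in these cells, that is what I should expect. Synthesis stays low after the medium change, lower than modelled particle decay explains, and nobody knows why. Students would get a nearly flat line and call it the enzyme's normal speed. Adding vector wouldn't make that slope mean what they think.

My next rehearsal should therefore measure recovery itself. I'll set untreated and continuously treated wells beside the pulsed ones, change all media alike, and take early and late cDNA at washout, hourly and next morning. Separately, I'll try 1 μM, a one-hour pulse and three extra washes, none of which is sure to help. Everything gets plotted against one untreated reference. I'll keep a pulse only if it blocks synthesis and then promptly gives something like the untreated initial slope. Failing that, students will sample an untreated transduction.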